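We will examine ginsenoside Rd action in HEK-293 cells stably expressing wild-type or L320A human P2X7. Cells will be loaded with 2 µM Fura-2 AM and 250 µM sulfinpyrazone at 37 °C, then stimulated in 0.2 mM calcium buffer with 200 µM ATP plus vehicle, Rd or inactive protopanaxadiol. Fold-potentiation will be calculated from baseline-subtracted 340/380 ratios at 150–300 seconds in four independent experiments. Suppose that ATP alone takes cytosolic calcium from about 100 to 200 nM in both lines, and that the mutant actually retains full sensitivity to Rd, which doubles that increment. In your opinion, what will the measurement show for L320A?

The first thing I would check is whether Fura-2 has enough headroom. If ATP alone brought the dye close to saturation, extra calcium entry would be invisible and a fully sensitive mutant would look unresponsive to Rd. That would take calcium in the micromolar range, however. Your values are 100 nM at rest, 200 nM with ATP and 300 nM with ATP plus Rd. With a dissociation constant of about 225 nM, the dye is roughly 31%, 47% and 57% occupied, comfortably within its working range.

A subtler concern is that curvature in the response could shrink the fold change. The 340/380 ratio is more linear than those occupancies suggest, because its half-maximal point is the dissociation constant multiplied by the ratio of free to bound fluorescence at 380 nm. That commonly puts it at roughly 1 to 2 µM, depending on the optics. Taking 1.5 µM as an illustration, your three concentrations lie at about 6.3%, 11.8% and 16.7% of the ratio span. The baseline-subtracted responses are then 5.5 and 10.4 points, a factor of about 1.9. This slight compression also applies equally to wild type, since both lines cover the same calcium range.

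Dye leakage over the 150 to 300 second window could distort the ratios, particularly if P2X7 pores open widely. But sulfinpyrazone limits transporter-mediated loss, and such modest calcium rises do not suggest the extensive permeabilisation needed to obscure a doubling.

I expect L320A to show clear potentiation by Rd, roughly 1.8 to 2-fold over ATP plus vehicle and essentially the same as wild type, with protopanaxadiol near 1-fold. The measurement should correctly report that the mutant retains its sensitivity.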